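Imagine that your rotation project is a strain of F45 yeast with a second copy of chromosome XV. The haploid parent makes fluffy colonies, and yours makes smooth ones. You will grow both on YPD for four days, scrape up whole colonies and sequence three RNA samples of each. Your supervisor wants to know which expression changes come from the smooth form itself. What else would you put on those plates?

Most of you will say flo11Δ, since it's smooth. Do include it, but add cis3Δ, which lacks a cell wall gene. That strain is smooth too, and its expression barely moves. The FLO11 deletion shifts expression much more, including most of your strain's biggest changes. With only that control, you'd credit smoothness with changes that a smooth colony needn't have.

So grow all four together. Leave chromosome XV out of normalization, halve its values in your strain, and calculate fold changes against the parent. Then go down your strongest responders. Those that move about as far, in the same direction, in all three smooth strains are your candidates.

Is this sure to isolate the effect of shape? No. Both deletions still have irregular edges. And we haven't settled why they differ. It could be feedback from losing Flo11, or it could be altered cell packing, in which case cis3Δ might miss effects of the colony's interior. So make your claim about visible smoothness, and take your estimate from cis3Δ.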